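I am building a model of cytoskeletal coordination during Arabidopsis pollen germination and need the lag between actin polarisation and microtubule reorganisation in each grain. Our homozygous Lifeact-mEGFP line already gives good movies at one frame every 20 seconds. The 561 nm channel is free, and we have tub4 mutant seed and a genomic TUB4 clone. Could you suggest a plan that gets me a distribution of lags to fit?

The natural first attempt would be native-promoter mScarlet-TUB4 in your tub4 mutant. That can label tubes, but your lag occurs in grains, where it and other tagged tubulins remain mostly diffuse. Switching to EB1 would not supply the missing signal either.

Make LAT52::mCherry-MBD, placing mCherry ahead of the MAP4 microtubule-binding domain. Confirm the clone's origin before ordering, because descriptions differ. Transform wild type and keep a line of intermediate brightness that shows filaments before and after germination. At that level, germination, tube growth and fertility should be unaffected, but measure all three. Cross it to your actin line and make both markers homozygous.

Other groups' outcomes have been uneven, so compare grains and tubes with immunostained wild type and reject overbundled lines. Healthy growth alone proves little, since tubes barely need microtubules to elongate.

Then record both channels from before wetting, and subtract actin onset from microtubule onset for each grain. Because MBD might subtly shift dynamics, repeat with an independent line before fitting.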